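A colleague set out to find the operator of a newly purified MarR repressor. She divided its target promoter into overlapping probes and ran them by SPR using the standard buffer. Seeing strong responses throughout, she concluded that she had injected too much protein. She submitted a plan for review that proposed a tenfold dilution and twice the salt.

The plan should test oxidation first, because both proposed changes could suppress a weak operator signal. If the repressor has even one cysteine per monomer, disulfide-linked dimers may be producing large responses everywhere. She should pre-reduce it and repeat the original screen, altering only the running and sample buffers to contain fresh 1 mM DTT. Such proteins warrant that addition from the start. If just a few probes stay positive, oxidation probably obscured the site. How often this happens is unknown, and an unchanged pattern would justify investigating electrostatic binding or aggregation.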